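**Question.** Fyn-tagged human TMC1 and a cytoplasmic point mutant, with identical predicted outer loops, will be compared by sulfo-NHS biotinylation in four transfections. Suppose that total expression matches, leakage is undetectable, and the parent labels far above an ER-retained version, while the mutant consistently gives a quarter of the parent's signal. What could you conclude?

**Model answer.** Amount is being inferred from attachment of a probe, so a fall could reflect concealed sites. Nuclear HIV-1 capsids, for example, stain faintly because a host protein covers them. Mouse TMC1 similarly labels poorly at the surface, probably because its lysines are unreachable, and requires imaging with a membrane marker plus fractionation.

That explanation needs either a parent that resists labeling or a mutation that disturbs its exposed lysines. This parent is the human protein, and the exact construct labels well against a retained control. The mutation leaves the outer loops alone. Biotinylation is therefore suitable, and I would conclude that the mutant's surface abundance is about a quarter of the parent's.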